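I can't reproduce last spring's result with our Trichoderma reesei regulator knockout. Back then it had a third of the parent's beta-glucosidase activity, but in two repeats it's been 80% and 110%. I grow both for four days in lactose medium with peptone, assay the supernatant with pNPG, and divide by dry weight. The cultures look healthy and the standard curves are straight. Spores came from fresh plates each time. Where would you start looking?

I'd start with where the cultures are in their growth on day four. Much of T. reesei's beta-glucosidase stays bound to the cell wall, and more is released as cultures age. Once lactose runs out, autolysis also lowers dry weight, so activity per gram can climb sharply. A small change in inoculum, aeration or peptone lot could therefore hide a real difference, or have created last spring's.

Before growing anything, though, reassay any saved supernatants at several dilutions, such as 1:2, 1:10 and 1:50, for 10 and 20 minutes. A straight p-nitrophenol curve doesn't show that the enzyme reaction is linear, and a saturated assay makes strains look alike. Use about 5 mM pNPG at pH 5 and 50 °C, stop with sodium carbonate and include supernatant blanks. If the gap returns on dilution, you have your answer.

The third possibility is the strain. Fresh plates can still carry a mix-up, or parental nuclei that have taken over an incompletely purified transformant. Run PCR for the deleted coding region and a cassette junction, with the parent as a control. If the coding region is present, return to the earliest frozen stock and do two rounds of single-spore purification on selection. Revive the parent too, and compare your raw numbers with last spring's, because a parent that has declined suggests a different problem from a knockout that has recovered.

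Then run three or four flasks per strain at a million spores per mL, sampling daily on days 1 to 6 for activity, biomass, lactose and pH. Check free amino acids too, since the strains may exhaust them at different times even while lactose remains and biomass rises. Plot activity against biomass. If the strains grow or use nutrients at different rates, pregrow them on glycerol and transfer equal amounts of washed mycelium to lactose without peptone, measuring bgl1 and cbh1 transcripts at about 8 and 24 hours.

If verified strains match throughout, the knockout probably has little effect on this enzyme on lactose. I'd try cellulose or sophorose induction before dropping it.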